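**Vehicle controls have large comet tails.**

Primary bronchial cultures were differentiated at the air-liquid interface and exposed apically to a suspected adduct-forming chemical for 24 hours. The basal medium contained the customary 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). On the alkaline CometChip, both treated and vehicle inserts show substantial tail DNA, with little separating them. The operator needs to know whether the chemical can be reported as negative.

**Likely cause.** The inhibitors may be producing the background, so withhold the negative call. Concentrations that bronchial monolayers tolerate raise damage in differentiated cultures. Trapped spontaneous repair may contribute, but the difference is unexplained. Adding more inhibitor is likely to narrow the detection window further, while removing it altogether can hide bulky adducts.

**Remedy.** Reduce both inhibitors, aiming first at 0.25 mM HU and 2.5 µM AraC.

1. Prepare basal media with HU/AraC at 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10 (mM/µM). Leave them on throughout the 24 hours.
2. Remove mucus and test each medium with apical vehicle (0.5% DMSO in buffered saline) and with benzo[a]pyrene at about 0.57 µg/cm². Calculate dose as concentration × volume ÷ area. A 0.33 cm² insert takes 25 µL of 7.5 µg/mL. Doses of 0.23 µg/cm² or below may be undetectable.
3. Harvest by scraping, then incubate in 0.025% trypsin and 0.75 mg/mL collagenase at 37°C for 10 minutes. Stop with trypsin inhibitor, disperse, dilute and load the 40 µm microwells promptly.
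4. Record median percent tail DNA for each insert. Expect vehicle values of 10–20% without inhibitors and about 20% with a suitable pair. If inhibitor-free controls are also high, examine handling, especially time at room temperature.
5. Adopt a noncytotoxic pair that detects benzo[a]pyrene without driving controls beyond 20–30%.
6. Retest the chemical with and without that pair, using separate vehicle controls.

**If the problem persists.** Confirm CYP1A1 induction when benzo[a]pyrene stays negative. Ethyl methanesulfonate cannot show that trapping works, because it is positive either way. Monitor barrier resistance and apical lactate dehydrogenase, particularly near 1.14 µg/cm² benzo[a]pyrene with inhibitors.

These settings have been explored in only one laboratory. Repeat the titration whenever the donor, tissue, medium or exposure time changes.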